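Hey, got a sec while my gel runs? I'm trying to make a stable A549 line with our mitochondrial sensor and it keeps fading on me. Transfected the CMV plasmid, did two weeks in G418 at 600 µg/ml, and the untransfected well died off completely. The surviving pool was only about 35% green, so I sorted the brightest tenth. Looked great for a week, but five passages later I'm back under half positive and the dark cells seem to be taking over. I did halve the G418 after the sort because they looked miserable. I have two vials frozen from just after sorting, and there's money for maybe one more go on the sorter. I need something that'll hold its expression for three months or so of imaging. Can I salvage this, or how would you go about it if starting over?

You can probably salvage it, and I'd do that by cloning from one frozen vial. Most likely the CMV promoter is silencing while dark, resistant cells outgrow the rest. Taking the brightest tenth may have enriched for cells burdened by the sensor, and halving the G418 probably helped the drift. Restoring it won't be enough, because cells can keep resistance without expressing the sensor.

Thaw one vial, let it recover for two days without drug, then return to 600 µg/ml. Seed three 96-well plates at 0.5 cells per well, leaving G418 out for the first few days, and mark wells with single colonies. After two to three weeks, pick about a dozen uniformly, moderately green clones with normal mitochondria and growth. Freeze them early, then passage for three to four weeks with and without G418. Keep two or three that stay over 90% positive both ways and respond to your positive control, so your results don't rest on one odd clone.

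If starting over, I'd use lentivirus with EF1α driving the sensor and IRES-linked puromycin resistance, which ties survival to expression. Transduce at an MOI around 0.3 and select at roughly 1 to 2 µg/ml after a kill curve. PiggyBac with a CAG promoter is better if you lack viral approval or the sensor contains two similar fluorescent proteins, which can recombine in lentivirus. Save your last sort for that pool and take the middle of the positive population. I'd order the vector while the clones grow, in case they all turn patchy.

Either way, you don't need one culture to last three months. Freeze 15 to 20 early vials and thaw a fresh one every three to four weeks, keeping selection on until you plate for imaging. If you need data sooner, expand the rest of that first thaw, bank some, and image the green cells within two or three passages.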